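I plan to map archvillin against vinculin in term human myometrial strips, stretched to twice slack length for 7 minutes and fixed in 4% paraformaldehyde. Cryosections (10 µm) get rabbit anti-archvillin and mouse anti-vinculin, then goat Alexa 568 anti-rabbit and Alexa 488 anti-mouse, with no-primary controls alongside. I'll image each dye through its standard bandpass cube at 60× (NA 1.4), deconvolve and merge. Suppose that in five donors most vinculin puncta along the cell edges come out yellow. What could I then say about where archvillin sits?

The obvious reading is that archvillin is present at the dense plaques, the vinculin-rich adhesions that anchor actin to the smooth muscle membrane. Yellow means that both channels carry signal at the same position, and seeing it in five donors makes an oddity of one specimen unlikely.

That reading would fail if the red signal were really vinculin's Alexa 488 leaking through the other cube, since green puncta would then acquire red copies. The no-primary controls would not reveal this, because they test autofluorescence and nonspecific secondary binding. To leak, however, Alexa 488 must both be excited through the red cube and emit within its detection band. It absorbs almost nothing around 560 nm, and only the tail of its emission extends beyond 600 nm. In the other direction, blue light excites Alexa 568 weakly, but that dye emits essentially nothing in a green band around 510 to 550 nm. With each dye imaged through its own bandpass cube, leakage should be roughly a percent or less. Turning puncta yellow would take an enormous imbalance in staining, with a nearly empty channel scaled up to match a bright one. Bleed-through is therefore not a credible explanation with ordinary staining and exposures.

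The scale of the claim is set by the optics, which resolve roughly 200 to 250 nm laterally and 500 to 700 nm in depth. That is enough to place a protein at a plaque, although much too coarse to show that two molecules touch.

So the straightforward reading holds. In stretched term human myometrium, archvillin staining colocalizes with vinculin at most peripheral puncta, placing at least part of the archvillin at or immediately beside the dense plaques.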